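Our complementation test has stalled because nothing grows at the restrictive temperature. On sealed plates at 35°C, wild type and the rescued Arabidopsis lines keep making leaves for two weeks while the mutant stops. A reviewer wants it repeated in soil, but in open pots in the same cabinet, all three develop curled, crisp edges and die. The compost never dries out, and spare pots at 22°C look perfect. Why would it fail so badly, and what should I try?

My best bet is dry air, acting on plants already near their temperature limit. A sealed plate is almost saturated, whereas air at 35°C and 50% relative humidity has about twice the drying power it has at 22°C. Leaves can then lose water faster than roots supply it, even in wet compost, giving curled, crisp edges. Aim for 80 to 85% humidity, using the cabinet's humidifier or a clear propagator lid with the vents slightly open, and keep pots out of the fan's direct draught.

The next possibility is that 35°C is simply too severe in soil. Plates soften the light and often supply sucrose, while dark pots under lamps can run above air temperature. Keep light around 100 µmol/m²/s and measure temperature in the compost and under any lid, since lids trap heat. Also check that you aren't overcompensating with water, because warm, saturated compost starves roots of oxygen. Water from below and drain after 20 minutes.

To separate these, run wild type for a week in covered and open pots side by side, with a shaded temperature and humidity logger in each group. If only the covered plants keep making healthy leaves, humidity is your answer. If both fail, tip them out: brown, soft roots suggest waterlogging or rot, while sound roots point towards heat itself. Include a few mutants to check that the phenotype survives covering.

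For the real test, establish all three genotypes at 22°C for 10 to 14 days, give them two days at 28°C, then shift. Randomise about 12 plants of each within shared trays, keep a 22°C set, and photograph at transfer so you can score new leaves and rosette growth.

If wild type still fails, try 32 to 33°C, or 35°C days with 28°C nights, confirming that the mutant still stops. The reviewer's point is met by any soil condition where wild type and rescued lines grow and the mutant doesn't.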